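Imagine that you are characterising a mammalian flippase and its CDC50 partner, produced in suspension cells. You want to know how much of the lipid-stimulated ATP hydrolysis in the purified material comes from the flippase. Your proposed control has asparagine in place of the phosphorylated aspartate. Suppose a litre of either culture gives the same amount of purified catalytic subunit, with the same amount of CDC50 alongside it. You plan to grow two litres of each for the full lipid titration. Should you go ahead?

An ATPase rate depends on how much enzyme is in the tube, so an inactive control needs to bring as much complex to the reaction as wild type does. Equal culture volumes accomplish that only when the yields agree.

Sometimes they don't. Overexpress Drs2p–Cdc50p in yeast, and the aspartate mutation D560N leaves you with very little of either subunit. For ATPase work on that complex, you would use the dephosphorylation mutant E342Q, which purifies in normal amounts.

Now look at what I told you about our mammalian protein. Litre for litre, the mutant delivers as much of both subunits as wild type, and it does so after purification. That is exactly the property we need. Making a glutamate mutant would cost you time without improving the match.

So yes, grow your two litres of each. Purify them in parallel, measure their concentrations as you always would, and put equal amounts of complex through the same lipid series. Keep the aspartate mutant as your control, and compare the two curves.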